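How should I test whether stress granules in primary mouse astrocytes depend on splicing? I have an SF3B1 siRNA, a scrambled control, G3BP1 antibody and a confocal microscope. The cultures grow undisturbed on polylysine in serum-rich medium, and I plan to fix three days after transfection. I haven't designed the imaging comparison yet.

Notice how easy these cells have it. Undemanding conditions let damaged machinery pass for normal. A faulty DNA repair protein can match the normal one in a test tube until extra salt exposes it, possibly by straining weakened protein contacts.

Resting astrocytes should have few granules with either siRNA, so you could miss a real dependence. Splicing inhibition suppresses assembly in human cancer cells, although in astrocytes that remains a suspicion.

To settle it, image both groups with and without arsenite. Start at 0.25 mM for 30 minutes and titrate until most controls respond. Suppression should appear as fewer granule-positive knockdown cells. Add eIF3b, eIF4B and RPS6 staining, and check that cycloheximide dissolves the puncta and ISRIB prevents them. G3BP1 alone also labels madrasin-induced bodies, which meet none of those criteria.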